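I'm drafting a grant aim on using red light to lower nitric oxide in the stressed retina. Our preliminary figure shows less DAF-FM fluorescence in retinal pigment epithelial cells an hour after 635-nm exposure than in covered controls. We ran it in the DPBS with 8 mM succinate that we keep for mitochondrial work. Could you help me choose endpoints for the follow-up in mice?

Repeat the experiment with 8 mM sodium pyruvate before building an aim on suppression. Fuel can set the direction: expect roughly 20% below sham with succinate, 15% above with pyruvate, and no change without substrate. More succinate replicates would not reveal that.

Run all three on one plate, each with covered shams, and compare raw fluorescence and 100 × (exposed − sham)/sham. The evidence for this reversal is narrow, so confirm it yourself. If the sign flips, choose mouse endpoints that detect either direction, because none of these buffers establishes what tissue does.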